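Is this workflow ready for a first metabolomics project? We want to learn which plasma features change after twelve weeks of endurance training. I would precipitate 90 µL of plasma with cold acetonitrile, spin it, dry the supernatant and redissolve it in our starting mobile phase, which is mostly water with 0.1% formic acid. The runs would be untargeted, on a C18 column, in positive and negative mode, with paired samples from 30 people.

What stands out is that your plasma meets no acid until the protein has already been thrown away. Acidifying a finished extract can tighten replicates somewhat, but it does not increase signal, so your redissolving solvent is no substitute for acid at the start.

Bring the plasma itself to 1% (v/v) formic acid before the acetonitrile goes in. You will get higher average intensities in both modes and better reproducibility, particularly in positive mode. The acid may be releasing protein-bound metabolites, though that is unproven.

For your volume, add 10 µL of 10% aqueous formic acid to 90 µL of plasma and mix. After an interval that is identical for all tubes, add four volumes of cold acetonitrile and vortex. Leave the tubes cold for 30 minutes, spin for 15 minutes at 16,000 × g and 4 °C, then dry and redissolve as you intended.

Using different extractions at the two visits would masquerade as a training effect, so add this step for both visits, every blank and every pooled control.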